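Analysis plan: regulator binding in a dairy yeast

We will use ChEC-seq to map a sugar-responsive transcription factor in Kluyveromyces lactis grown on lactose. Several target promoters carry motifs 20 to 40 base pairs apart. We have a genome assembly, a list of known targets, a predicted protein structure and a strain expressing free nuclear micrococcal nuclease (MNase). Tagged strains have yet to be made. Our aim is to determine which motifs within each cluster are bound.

Constructs. We will attach mature MNase (residues 83–231) through the full linker of about 33 residues, retaining its triple FLAG epitope. We will not shorten it for resolution. A flexible protein tail would make trimming largely ineffective, while a terminus held away from DNA could leave a short fusion unable to cut. We will inspect both ends in the predicted structure and tag each separately to seek different cutting patterns. Because this guidance comes from a few Saccharomyces factors, we will verify it in our strains.

Acceptance. Each fusion must show calcium-dependent cleavage before motif mutants are made. An intact band on a western blot will not suffice. From samples spanning 10–60 seconds, we will select the time giving the highest signal over background at known targets.

Signal. Per-base fragment ends will be multiplied by genome size/mapped fragments, and the equivalently normalised free MNase values subtracted.

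Assignment. For each fusion, strong solitary motifs will be oriented and averaged. Clusters will be interpreted against that single-site profile, with assignments tested by individual motif mutations.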